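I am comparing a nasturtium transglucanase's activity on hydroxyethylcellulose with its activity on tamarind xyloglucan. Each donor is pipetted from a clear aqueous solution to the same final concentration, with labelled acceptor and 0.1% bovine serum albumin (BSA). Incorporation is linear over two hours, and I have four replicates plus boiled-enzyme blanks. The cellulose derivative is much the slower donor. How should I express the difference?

Use the ordinary ratio of rates. Low BSA becomes a concern when a donor is insoluble cellulose, such as paper, where enzyme probably sticks to fibres and activity is underestimated. Both your donors are dissolved, so there are no fibres to hold the enzyme, and your 0.1% can stay.

Subtract each donor's blank, fit incorporation against time, and divide the hydroxyethylcellulose slope by the xyloglucan slope. Give a confidence interval from your replicates, and report the result as relative activity at the stated donor concentration, pH and temperature.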